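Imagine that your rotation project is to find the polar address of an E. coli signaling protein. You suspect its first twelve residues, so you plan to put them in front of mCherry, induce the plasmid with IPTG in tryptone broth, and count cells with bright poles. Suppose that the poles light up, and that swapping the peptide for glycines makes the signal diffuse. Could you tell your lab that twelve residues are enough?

You could tell them that the fusion needs the peptide. But look at what you never varied. Both constructs contain mCherry, so you haven't asked whether the fusion needs that too.

And it can, even though we call mCherry a monomer. Take TlsN, the first nine residues of Tls. On a plasmid in broth-grown E. coli, it gives polar foci with mCherry. Glycine replacement abolishes them, R4D abolishes them, and the conservative R4K keeps them. That sounds convincing, doesn't it? Yet on monomeric superfolder GFP, or sfGFP, the peptide gives almost no foci. Weak pairing of mCherry is the likely reason, though that is unproven. Your peptide may or may not follow TlsN, so here is where you begin.

First, and above all, fuse it to monomeric sfGFP, the version with arginine at position 206. That construct answers your question.

Second, build two companions that dimerize, one carrying R206A and the other N149Y. Either substitution gives TlsN pronounced foci again. Use the same linker, the same vector and the same induction for all three.

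Third, count the fraction of cells with foci, with your full-length protein on monomeric sfGFP as the positive control. Choose conditions where that control localizes. In cells grown on 0.5% agar, Tls itself disperses, and even dimerizing tags don't localize TlsN.

Fourth, before you explain any difference by dimerization, run a blot to see that the fusions are whole and at similar levels, and make sure each tag alone is diffuse.

Fifth, test function in its own experiment. TlsN-mCherry reaches the pole, yet it only partly represses flagellar genes and doesn't significantly inhibit motility.

Now you can face your lab. If the monomeric fusion localizes, say that twelve residues are sufficient. If it doesn't and both companions do, say that they are sufficient when dimerized.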